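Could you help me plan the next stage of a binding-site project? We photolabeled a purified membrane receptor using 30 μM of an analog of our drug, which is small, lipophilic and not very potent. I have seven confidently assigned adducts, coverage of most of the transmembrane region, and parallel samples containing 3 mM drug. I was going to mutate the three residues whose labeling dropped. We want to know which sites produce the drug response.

Keep all seven for now. Even your hundredfold excess can leave a real site labeled, because the analog may bind more tightly or share the pocket.

1. Titrate the analog across its active range, perhaps 3, 10, 30 and 100 μM. For each peptide, divide labeled peak area by labeled plus unlabeled area. Look for an early plateau, since curve height depends on local chemistry.
2. Replicate the competition at the lowest measurable analog concentration.
3. Rank protected sites that label at low concentrations first. Reproducible, unprotected ones that also label there come second, advancing with structural, simulation or functional support. Nonsaturating sites come last. Demote any site whose domain can be deleted without losing the response.
4. Dock both compounds in the drug-stabilized conformation. Mutate the pocket lining, which can be 5–11 Å from the adduct.
5. Measure baseline function and drug response. If some response survives, revisit the second group.

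Report unprotected sites as unresolved and uncovered regions as untested. The evidence for missed sites is thin, so verify that this ranking keeps any site already known.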